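# Correcting hottest-voxel putamen binding ratios for head size

## What goes wrong with a fixed voxel count?

In adult FP-CIT dopamine transporter SPECT with affine normalization, averaging a fixed number of hottest putamen voxels gives higher specific binding ratios (SBR) in smaller heads. Normal SBR rises by roughly 10% per standard deviation (about 0.2) of DET, the factor by which registration multiplies volumes.

If striatal volume scales as intracranial volume^0.4, its registered volume scales as DET^0.6, so a fixed count samples a smaller, hotter fraction in small heads. This may explain the trend, but that hasn't been shown. Attenuation, scatter or sex differences could contribute, so the correction might transfer poorly between reconstructions or remove some real variation.

## How do I correct it?

Scale the count with DET.

1. Register to MNI space with a 12-parameter affine transformation.
2. Compute DET = |det(A[:3,:3])|, where A maps native to template millimeters, without voxel-size scaling. Smaller heads must have larger DET. Expect about 0.9–2.0, centered near 1.4.
3. Take reference uptake as the 75th percentile of brain parenchyma, excluding striata, thalamus, brainstem and cerebellum.
4. In generous putamen masks, about 57 ml each, average the **N = round(1,250 × DET^0.6)** hottest 2 mm voxels. For other voxel sizes, replace 1,250 with the count filling 10 ml.
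5. Calculate SBR = (mean / reference uptake) − 1, and use the lower side.
6. Rederive normal limits and the cutoff. Normal SBR falls by about 10%, but the cutoff need not follow.

Expect to remove just over half the slope. Normal and reduced values separate better, and agreement with expert visual reading improves modestly, with higher sensitivity and slightly lower specificity.

With many normal scans from your own camera, you can instead adjust fixed-count values as SBR − μ × (DET − mean DET), taking the slope μ and mean from those scans. This local adjustment classifies about equally well and needs its own cutoff.

## Will it work on my scans?

The trend occurs with multiple-pinhole collimators and in pooled parallel-hole and fan-beam scans. The correction works on multiple-pinhole images without attenuation or scatter correction. Its benefit isn't established for other cameras, images with those corrections, or other reference regions.

Regress normal SBR on DET with both counts, including age and sex. If a positive slope shrinks and the spread narrows, scale the count. If most of it remains, use the local adjustment. If there was no slope, or it turns negative, keep the fixed count. If you can't check, scale on matching setups and keep your validated method elsewhere.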